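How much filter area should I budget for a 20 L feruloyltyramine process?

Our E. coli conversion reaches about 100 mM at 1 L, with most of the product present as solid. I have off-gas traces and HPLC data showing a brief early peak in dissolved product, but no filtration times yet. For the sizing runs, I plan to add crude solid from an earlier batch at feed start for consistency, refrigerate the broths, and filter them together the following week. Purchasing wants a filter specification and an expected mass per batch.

Best answer: Run the sizing batches without added solid and filter each one fresh. Both seeding and more than two days at 4 °C can make this broth filter badly, so your plan could have you buying equipment for a problem you created. Seeds lower the dissolved peak, but they do not raise the titer or prevent the early respiration drop.

1. Use defined salts medium at pH 7 and an OD600 of 50–75. After expression, feed ferulic acid at about 5 mM/h with 10% excess tyramine at 22–28 °C.
2. Allow dissolved product to climb to around 1.4–2 mM. It will fall to about 0.2 mM as solid forms.
3. Expect the carbon transfer rate to roughly halve and recover within five hours. A lasting drop with accumulating substrate calls for a slower feed if early, or harvest if late.
4. Assay supernatant and whole broth, dissolving the latter's solids in pH 11 buffer. Total minus dissolved product gives the precipitated concentration.
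5. Vacuum-filter through 16–40 µm sintered glass, recording area, pressure, cake depth and filtrate volume over time.
6. Wash once or twice with 30–50 mL of 2% HCl per 1 L batch, then dry. Measure filtrate loss and purity by mass as well as HPLC peak area.

For a first estimate at the same pressure, cake depth and filtration time, required area = test area × 20 L / test volume. Add a margin and confirm at an intermediate scale.

Expected product in grams = precipitated mM × harvest litres × 0.313 × fractional recovery. At 100 mM, that is roughly 630 g before losses.

The case against seeding rests on little evidence, and smaller doses or later addition remain untested. Explore those only if unseeded runs fail, comparing filtration time and recovery with an unseeded control.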